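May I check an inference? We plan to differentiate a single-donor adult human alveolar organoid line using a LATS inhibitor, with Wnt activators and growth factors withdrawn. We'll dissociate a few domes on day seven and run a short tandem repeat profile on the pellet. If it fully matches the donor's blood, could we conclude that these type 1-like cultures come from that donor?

Your recipe drives differentiation at full strength, and such settings often sacrifice usable material. This one can give compact, vacuolated organoids that are damaged during dissociation, for reasons still unknown. When healthy single cells are needed, the inhibitor is better added to complete expansion medium.

To mislead you, though, that damage would have to change the thing measured. It can lower live yield or distort metabolism, but you are reading inherited repeat lengths. An injured cell carries the same donor's DNA as a healthy one, and losing cells cannot manufacture a full match.

So yes, a complete match would establish the origin of the sampled cultures. Keep your withdrawal recipe, collect the pellet, extract its DNA, and compare the profiles as you normally would.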